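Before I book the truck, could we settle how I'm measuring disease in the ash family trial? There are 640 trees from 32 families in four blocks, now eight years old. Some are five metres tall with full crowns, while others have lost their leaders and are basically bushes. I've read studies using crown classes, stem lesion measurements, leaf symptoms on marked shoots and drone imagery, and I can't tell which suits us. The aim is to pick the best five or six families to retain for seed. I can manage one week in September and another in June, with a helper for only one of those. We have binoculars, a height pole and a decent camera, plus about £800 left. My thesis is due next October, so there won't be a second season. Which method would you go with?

I'd score percentage crown dieback on all 640 trees from the ground, with a quick check for basal lesions. It captures years of accumulated damage, is widely used to rank ash families, and fits your time. At three minutes a tree, each visit takes about 32 hours.

Use classes of 0, 1 to 10, 11 to 25, 26 to 50, 51 to 75 and 76 to 99 per cent, plus dead. Judge dieback against the whole branch framework, including dead wood, and record leader loss and epicormic regrowth separately so that leafy bushes don't pass as healthy.

• In September, take the helper. Agree the classes on about 30 trees and photograph examples, then score crowns, measure live height and record stem and collar lesions as present or absent. Go early in the month and concentrate on dead shoots, since early leaf fall can mimic dieback.

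• In June, rescore crowns alone once the trees are fully flushed. Make this your main measure, because dead wood stands out and winter lesion growth will have shown itself.

• On both visits, work block by block without looking at family identities, and rescore about 40 trees blind to measure repeatability.

Rank families using a mixed model with block fixed and family random, adding plot if siblings are planted together. Keep trees killed by dieback in the analysis. With 20 trees per family, fifth and seventh place may be indistinguishable, so break ties on survival and sound collars. Within the chosen families, retain the healthiest individuals and enough of them to include both sexes.

Lesion lengths are better suited to inoculation trials, and marked shoots to studying infection timing. Shoot scores could also flatter your bushy trees, since very vigorous collar sprouts can stay healthy for a season even on susceptible ash. A drone is useful for tall canopies, but here it would miss collar lesions and could confuse regrowth with health. Spend the £800 on travel and replacement labels, and if September runs short, drop the heights before dropping any trees.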